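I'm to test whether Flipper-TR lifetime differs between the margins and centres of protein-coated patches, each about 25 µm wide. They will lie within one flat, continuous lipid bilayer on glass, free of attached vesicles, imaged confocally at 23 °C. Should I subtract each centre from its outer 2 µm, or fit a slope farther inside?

An outline measurement makes me ask whether something alongside could be mistaken for my target, as cellular RNA is mistaken for cargo when it purifies beside virus shells. Cells on glass show a high-lifetime rim of 1–2 µm regardless of protrusion, probably because free upper membrane, reading about 0.25 ns higher, enters the section. With cells I'd fit beyond it.

But that mixing requires a second membrane in focus. My bilayer simply continues flat past each patch, with nothing folding back overhead. Fitting farther in would only throw away the margin I was asked about. I'll take outer band minus centre for each patch, and report the lifetime difference.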